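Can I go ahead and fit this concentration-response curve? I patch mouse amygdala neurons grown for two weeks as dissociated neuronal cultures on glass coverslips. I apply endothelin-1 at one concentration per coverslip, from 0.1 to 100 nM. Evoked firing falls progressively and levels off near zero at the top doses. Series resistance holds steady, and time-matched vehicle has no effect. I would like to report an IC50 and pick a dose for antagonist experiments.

Yes, fit it. Nanomolar endothelin-1 causes trouble in acute slices, where surviving blood vessels constrict, disturb the recording and can mimic inhibition. That is why slice work stays near 200 pM. Your dissociated cultures have no vessels, so that ceiling does not apply and the high doses belong in the analysis. Normalize each cell's firing to its baseline, fit a Hill curve across the full range, and report the IC50 with its confidence interval. Then test antagonists against a dose giving roughly 80% of maximal inhibition, including antagonist-only controls.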